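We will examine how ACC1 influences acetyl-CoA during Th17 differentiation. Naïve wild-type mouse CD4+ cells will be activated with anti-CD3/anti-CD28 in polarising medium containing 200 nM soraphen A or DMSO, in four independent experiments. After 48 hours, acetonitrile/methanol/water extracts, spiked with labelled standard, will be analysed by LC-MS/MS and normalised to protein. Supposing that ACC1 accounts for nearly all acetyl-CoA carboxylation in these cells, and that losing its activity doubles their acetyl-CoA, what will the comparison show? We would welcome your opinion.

Soraphen A inhibits both ACC1 and ACC2, so the drug alone cannot distinguish them. Here, however, ACC1 performs nearly all the carboxylation, leaving little flux for ACC2 inhibition to remove. ACC2 could act indirectly, because its malonyl-CoA restrains fatty acid oxidation, but this would have to supply a substantial extra acetyl-CoA pool to alter a twofold result. That is unlikely from a minor isoform in strongly glycolytic, activated T cells.

Incomplete inhibition would shrink the difference, but soraphen A is cell-permeant and acts at low nanomolar concentrations, so 200 nM should suppress most activity. Treated cells may also grow less, but normalising to protein largely accounts for reduced biomass, while the labelled standard corrects for losses after spiking and for ion suppression.

The comparison should show roughly twice as much acetyl-CoA per unit protein in soraphen-treated cells as in DMSO controls at 48 hours. Under the stated assumptions, that rise can reasonably be attributed to ACC1 inhibition.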